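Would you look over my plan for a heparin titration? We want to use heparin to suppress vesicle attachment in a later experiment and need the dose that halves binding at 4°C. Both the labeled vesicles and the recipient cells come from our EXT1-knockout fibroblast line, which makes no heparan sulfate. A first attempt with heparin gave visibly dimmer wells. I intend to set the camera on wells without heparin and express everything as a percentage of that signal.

Vesicle binding can fall with heparin and still rise when heparan sulfate is removed, because the native chains can act as a barrier. With ordinary fibroblasts, digesting either surface can roughly double the signal, so such experiments need exposure set on a digested sample. Your cells and vesicles both come from a line without heparan sulfate, however. There is no such barrier to remove, and your plan is appropriate.

1. Set exposure on wells without heparin, keeping the brightest pixels comfortably below saturation. Hold the settings constant throughout each experiment.
2. Prepare about eight heparin concentrations in threefold steps around the dose you already tried. Include a vehicle control and wells without vesicles for background.
3. Mix equal particle counts with each dilution, using about 5 × 10^10 vesicles/mL and the same preincubation time for all samples.
4. Apply the mixtures to chilled cells for one hour at 4°C. Wash in cold buffer, fix, stain the nuclei, and image.
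5. Apply a single threshold within each experiment, divide integrated fluorescence by the number of nuclei, and subtract background. Calculate percent binding as 100 × treated/vehicle.
6. Fit an inhibition curve against log concentration and read off where it crosses 50% of vehicle. If inhibition is incomplete, that point differs from the curve's midpoint and may never be reached.
7. Repeat with independent vesicle preparations, and report the geometric mean dose with its confidence interval.

You can read the curve directly as heparin's ability to inhibit attachment in this line. It does not measure uptake, so confirm the dose if the later experiment runs warm.

Should you move to cells or vesicles that carry heparan sulfate and want to know its role, check by digestion then. Evidence for the barrier is limited and varies among labs. For this titration, go ahead as planned.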